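Can a protein be made correctly and still be misrepresented by its tag? Bacterial proteins delivered into host cells are often tracked with a fused enzyme. Some pass efficiently only with the enzyme at one end, possibly because it otherwise obscures a signal, and relatives can prefer opposite ends. A tag's effect depends on its immediate surroundings, which a check of production cannot reveal.

Exercise.

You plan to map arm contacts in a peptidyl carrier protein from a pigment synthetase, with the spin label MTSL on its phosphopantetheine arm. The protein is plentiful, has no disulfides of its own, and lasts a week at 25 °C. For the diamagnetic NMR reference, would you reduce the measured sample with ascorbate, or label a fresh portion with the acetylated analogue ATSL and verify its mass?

Solution. One option changes the tag on a moving part, and a different tag may find different contacts. ATSL corresponds to the fused enzyme, and the mass to the production check. The match is loose, since ATSL probably adds a contact, and there is no other end to try. If it split the reference peaks, using one component would inflate intensity ratios and place the arm too far away.

In an acyl carrier protein, ATSL can restrict the arm and create two long-lived states, doubling the most informative peaks despite a single mass. For this relative that is only a suspicion, which counting peaks and comparing arm-amide ¹⁵N relaxation with the unloaded form would test.

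Choose reduction, which changes the label by one hydrogen atom. Collect all paramagnetic data, add fivefold excess ascorbic acid, and wait two hours at 25 °C. Check the pH and that bleached peaks have finished returning. Overlay the spectrum on that of the protein with an unloaded arm, and accept the reference only if its peaks are single and little shifted.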